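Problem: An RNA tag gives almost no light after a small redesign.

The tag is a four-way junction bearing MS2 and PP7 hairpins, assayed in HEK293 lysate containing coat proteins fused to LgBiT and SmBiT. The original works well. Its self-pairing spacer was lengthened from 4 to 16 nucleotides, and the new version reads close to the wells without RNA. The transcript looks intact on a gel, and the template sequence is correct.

Likely cause: The hairpins now face away from each other. Twelve nucleotides can look like one helical turn, but a self-pairing insert spends two nucleotides on each base pair, so it makes only about half a turn. Lengthening the spacer further may bring the light back.

Remedy:

1. Fold both complete tags computationally. Check that the hairpins survive, since misfolding also darkens a tag, and count the pairs gained over the original. Expect six here.

2. Multiply added pairs by 33 degrees for rotation and by 0.28 nm for extension. Six pairs give approximately 200 degrees and 1.7 nm.

3. Choose replacements by angle first and distance second. A half turn can remove the signal, whereas a full turn should only weaken it. A 26-nucleotide spacer adds 11 pairs, or about 360 degrees, and is a good candidate.

4. Make spacers from 4 to 28 nucleotides in steps of two. Look for a trough around 8 to 12 added nucleotides and partial recovery around 18 to 22. Distance alone would not produce a recovery.

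5. Try both hairpin orders before altering stems or protein linkers. Order can decide whether the tag works at all, while longer glycine-serine linkers are unlikely to rescue a bad angle.

6. Rescreen neighboring spacers if you change the reporter, because bulkier fusions can shift the optimum.

Verification: Use low-affinity SmBiT and report fold change over reporter without RNA. Single hairpins and a binding-defective mutant should stay dark, and a flexible tag provides a benchmark. Titrate the RNA and compare matched amounts, because excess RNA draws the halves onto separate molecules.

Limits: The geometry is inferred from luminescence and modeling in one scaffold family, so let your series decide. Unstructured spacers should not show this periodicity, and lengths already stated in base pairs must not be halved.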